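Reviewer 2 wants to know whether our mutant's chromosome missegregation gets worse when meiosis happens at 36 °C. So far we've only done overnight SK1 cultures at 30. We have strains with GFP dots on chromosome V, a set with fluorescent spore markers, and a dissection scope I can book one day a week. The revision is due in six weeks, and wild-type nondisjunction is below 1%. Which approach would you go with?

I would use the fluorescent spore markers, provided they sit at allelic positions on the two homologs, ideally near the centromere. You can score thousands of tetrads, which a baseline below 1% demands and weekly dissection cannot deliver. Sporulate on plates, including the 30 °C controls, because this close to its upper limit SK1 can nearly fail in liquid yet sporulate well on agar. Your mutant may be more sensitive, so test that first.

In week one, grow wild type and mutant overnight in 5 mL YPD at 30 °C, pellet, and resuspend in 450 µL water. Spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar) and incubate at 30, 34 and 36 °C. Check the temperature beside the plates, since one degree matters here. Allow ten days, sampling from 48 hours in case less is enough. Score sporulation, spores per ascus and fluorescence, and check nuclear divisions with DAPI.

If 36 °C gives enough tetrads, spend the rest of weeks two to four on three independent cultures per strain at 30 and 36 °C, scoring about 1,000 tetrads each from blinded images. With a different color on each homolog, meiosis I nondisjunction gives two spores with both colors and two dark spores. Report confidence intervals and test the genotype by temperature interaction, because wild type may worsen too. Include sporulation efficiency, since tetrads represent only the cells that finished.

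If cells divide at 36 °C but package spores badly, switch to the GFP dots and score fixed tetranucleate cells, timing samples by DAPI. Homozygous dots reveal homolog nondisjunction, while heterozygous dots are better for sister segregation errors. If cells arrest before dividing even on plates, use the highest temperature that works and show the reviewer the arrest data. Shifting to 36 °C after prophase is another option, although it tests only the divisions.

Use two or three dissection days for about 100 tetrads per condition. An excess of tetrads with two or zero viable spores would independently support meiosis I nondisjunction, and you would still have up to two weeks for repeats and writing.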